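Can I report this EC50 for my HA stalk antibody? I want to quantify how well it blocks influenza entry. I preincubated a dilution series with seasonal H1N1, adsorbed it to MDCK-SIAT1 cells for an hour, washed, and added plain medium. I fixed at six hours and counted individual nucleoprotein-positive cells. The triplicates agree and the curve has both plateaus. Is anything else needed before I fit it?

Go ahead and fit it. Washing out a stalk antibody can understate its potency when you count multicellular foci, because those depend on spread that antibody in an overlay could have blocked. You counted individual cells at six hours, which is a single-cycle readout, so spread contributes nothing. Preincubation followed by washing is the right design for your question. Calculate 100 × (1 − treated positive cells / untreated positive cells), fit against log concentration, and report an entry-inhibition EC50 together with the antibody timing and fixation time.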